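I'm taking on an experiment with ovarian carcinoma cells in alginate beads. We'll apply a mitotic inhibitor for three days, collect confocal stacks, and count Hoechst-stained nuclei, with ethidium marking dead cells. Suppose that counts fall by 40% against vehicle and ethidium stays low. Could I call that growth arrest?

My census relies on treated cells staying stainable. Injury can suppress a label, and then cells still present get recorded as elsewhere or gone. Fungal spores outside airway cells can stain so faintly that they're scored as engulfed, probably because their germination stalls.

Here, faint nuclei would look like cells never born, and I'd mistake damage for arrest.

High-dose FDI-6 can leave about half of renal carcinoma cells without Hoechst-visible nuclei, and ethidium may overlook them. The cause is unknown, so for my system this is only a suspicion. I'll pilot 2 µM calcein-AM for 30 minutes, find bodies independently of nuclei, and report absent and fragmented nuclei per condition. I'll trust nuclear counts only if nearly every body has one nucleus under every treatment.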